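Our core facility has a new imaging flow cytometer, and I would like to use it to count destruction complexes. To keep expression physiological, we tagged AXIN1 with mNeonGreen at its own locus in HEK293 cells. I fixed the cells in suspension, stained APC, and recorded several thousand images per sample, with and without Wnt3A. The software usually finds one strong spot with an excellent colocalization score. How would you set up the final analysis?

Ordinarily you would gate on colocalization and count spots, but that also accepts aggregates containing both proteins. In HEK293, adenoviral E1B-55k sequesters AXIN1, APC, DVL2 and tankyrase even at native expression, usually in a single 1–4 µm body next to the nucleus. A knock-in offers no protection, and collecting more events only makes the wrong count more precise.

Rerun the samples with a directly conjugated E1B-55k antibody, using an E1B-free line to define background. This check matters because the bodies are not equally evident in every lab, and position cannot identify them.

Make a filled E1B-55k mask, widened for optical blur and channel offset. Tabulate overlapping spots separately, then threshold the remaining candidates and measure diffuse fluorescence. Masking is unbenchmarked and your images are flat, so verify the assignments with 3D confocal stacks. Native complexes may be unresolved on either instrument.

Next, see whether the spot disperses with each of two E1B-55k siRNAs relative to a control, verifying depletion by blot around 72 hours. Finally, reproduce any Wnt3A effect in an unrelated, WNT-responsive line lacking E1B-55k.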